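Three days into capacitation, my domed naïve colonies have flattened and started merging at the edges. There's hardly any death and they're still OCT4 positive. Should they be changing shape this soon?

Yes, that's right on schedule. Naïve domes usually flatten within the first two to four days of capacitation as the cells become more epithelial, and neighboring colonies merge as they spread. Retained OCT4 and little death are just what you want.

Keep feeding daily and split at about 80% confluence, often around days four to six, using 10 µM Y-27632 for the first 24 hours. Have coated plates ready, because flattened cells fill a well quickly.

The shape changes before capacitation is complete, so still give them the full course, usually about ten days. OCT4 stays on throughout, so to confirm the transition at the end, look for loss of KLF17 or SUSD2 and gain of OTX2 or CD24 compared with your naïve cells.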